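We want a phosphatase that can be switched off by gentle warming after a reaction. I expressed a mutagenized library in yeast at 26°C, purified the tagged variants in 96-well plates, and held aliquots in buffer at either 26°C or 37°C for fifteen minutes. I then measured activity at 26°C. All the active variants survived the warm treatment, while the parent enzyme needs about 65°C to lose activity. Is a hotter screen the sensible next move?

Yes, go hotter. Raising the temperature can miss mutants in screens of living cells, where heat responses may compensate for a defect. Yeast boi1 alleles that fail at 35°C but grow at 37°C are an example. You apply heat after purification, so no cell is present to adjust its lipids or otherwise rescue the enzyme. You can expect lasting inactivation to increase with temperature in the usual way.

1. Treat fresh aliquots for fifteen minutes at 45°C, 50°C and 55°C, with the parent and a buffer blank on every plate.
2. Cool them for a fixed time and assay at 26°C.
3. Subtract the blank, then divide each heated activity by that variant's unheated activity.
4. Keep variants with good starting activity and a much smaller surviving fraction than the parent.
5. Purify those again and confirm the result. Leave a heated sample at room temperature overnight to check that it does not refold and regain activity.

Choose the variant that shuts off completely at the mildest temperature while remaining stable during your reaction.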